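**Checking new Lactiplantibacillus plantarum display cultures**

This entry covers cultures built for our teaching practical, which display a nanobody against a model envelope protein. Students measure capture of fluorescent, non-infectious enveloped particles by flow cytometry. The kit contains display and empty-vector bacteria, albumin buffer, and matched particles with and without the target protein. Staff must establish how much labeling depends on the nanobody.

1. Add 50 mM methyl-α-D-mannopyranoside during binding, unless the nanobody recognizes mannose. Target-free particles can be especially sticky and inflate background, probably through producer-cell glycoproteins binding bacterial lectins that albumin leaves unblocked.
2. Test both particles on both strains, with and without sugar, because the benefit is unconfirmed in this species. Target-free binding should drop while capture persists. If it does not, titrate or change the competitor.
3. Record all four values with sugar. Subtract empty-vector from display labeling using target-bearing particles, because some nanobody-independent binding remains.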